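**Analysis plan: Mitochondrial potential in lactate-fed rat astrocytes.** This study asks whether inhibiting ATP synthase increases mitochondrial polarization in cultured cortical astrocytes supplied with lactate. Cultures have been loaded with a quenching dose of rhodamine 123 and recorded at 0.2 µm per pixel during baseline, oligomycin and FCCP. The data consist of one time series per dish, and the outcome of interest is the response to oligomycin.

The primary readout will be nuclear fluorescence, unfiltered, background-subtracted and divided by baseline. Regions must be mitochondria-free on a temporal maximum projection of spatially high-pass filtered images, and must brighten with FCCP.

Whole-cell averages are unsuitable because mitochondrial light dominates them, and oligomycin can dim it without altering potential. That effect is established in insulinoma cells but uncertain in astrocytes, so we will test for it by also plotting filtered mitochondrial and whole-cell signals. Declines in those two will not count as hyperpolarization unless the nuclear signal also declines.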